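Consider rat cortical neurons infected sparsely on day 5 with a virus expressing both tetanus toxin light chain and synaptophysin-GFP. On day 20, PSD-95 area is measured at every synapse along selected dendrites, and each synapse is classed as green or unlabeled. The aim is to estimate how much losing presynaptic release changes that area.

Seeing GFP takes many molecules, whereas a few toxin molecules can cleave VAMP2 repeatedly. Some fraction f of unlabeled terminals may therefore be silent under any GFP cutoff.

Let active synapses have mean area A and fully silenced ones S. Unlabeled synapses average (1 − f)A + fS. Subtracting this from S gives (1 − f)(S − A), a shrunken effect that sample size cannot restore.

Recovering S − A calls for controls with f = 0. Hence, infect sister cultures simultaneously and equally sparsely with toxin or reporter-only virus. Compare green terminals in both, which also matches the infected neuron types. Use GFP-free target cells, and analyze coverslips blocked by preparation. Compare network activity too, since this contrast includes any culture-wide effects.

Evidence on f is only qualitative, so measure it. Stain for uncleaved VAMP2 and select terminals by bassoon, blind to VAMP2. Let the VAMP2-negative fractions be q for unlabeled neighbors, s for green toxin terminals and b for toxin-free cultures. Then q ≈ fs + (1 − f)b, giving f ≈ (q − b)/(s − b).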